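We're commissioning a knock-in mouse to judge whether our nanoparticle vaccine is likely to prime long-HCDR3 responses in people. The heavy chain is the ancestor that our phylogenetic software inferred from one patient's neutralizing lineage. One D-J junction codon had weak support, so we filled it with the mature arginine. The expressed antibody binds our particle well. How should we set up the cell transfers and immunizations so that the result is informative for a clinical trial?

That arginine comes from one patient's matured antibody, so your mouse could respond well while typical human precursors ignore the particle. Settle it before planning transfers.

Query deep repertoires from several unexposed people for long HCDR3s with your germline D-J pattern, keeping its spacing and leaving that position open. Count each clonotype once per person, and knock in whichever of the twenty residues is commonest, provided its lead survives removing any one donor. If binding disappears, improve the particle. One mouse line still cannot represent human junctional diversity, so also test other natural junctions.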